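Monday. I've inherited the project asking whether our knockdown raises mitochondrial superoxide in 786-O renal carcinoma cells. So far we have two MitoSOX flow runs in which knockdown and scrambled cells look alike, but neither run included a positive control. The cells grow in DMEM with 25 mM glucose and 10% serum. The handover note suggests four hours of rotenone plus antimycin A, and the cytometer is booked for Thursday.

The note leaves out the treatment medium, which may matter more than the dose. These cells are glycolytic, and with glucose available they could sit in both inhibitors for four hours and barely brighten. Presumably glucose keeps ATP and antioxidant NADPH supplied, though that is unproven. I could end up blaming a perfectly good dye. Starvation by itself should do little too. The big increase comes from inhibiting the cells while they lack glucose.

On Thursday I'll wash twice with warm PBS, then add glucose-free DMEM containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so extra wells get 1 and 10 µM. After four hours I'll stain with 5 µM MitoSOX for 30 minutes in glucose-free buffer, wash and acquire. I need a viability dye, since starvation can kill SLC7A11-high cells that quickly.

Not every lab sees this dependence. I'll run vehicle and inhibitors in both media before trusting the control enough to interpret our knockdown.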